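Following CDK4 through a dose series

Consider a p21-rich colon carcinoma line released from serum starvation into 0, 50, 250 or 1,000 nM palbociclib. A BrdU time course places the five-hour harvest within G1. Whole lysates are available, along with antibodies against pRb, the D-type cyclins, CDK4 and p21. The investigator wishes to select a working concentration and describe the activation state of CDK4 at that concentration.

The concentration is chosen from the ratio of phospho-T826 pRb to total pRb in whole lysates. Titrating against cyclin D1-associated kinase would mislead, because at an effective dose these immunoprecipitates can retain both their activity and their T172 phosphorylation. The decrease appears in p21 immunoprecipitates.

Two things account for this. Washed beads should be free of the reversible inhibitor, so they report what the enzyme can do without it. Treatment also seems to leave active CDK4 in complexes lacking p21, although p21-bound complexes predominate beforehand. The two antibodies consequently sample different populations.

At the selected dose, precipitate cyclin D1, cyclin D3 and p21 from portions of one lysate. For each, state CDK4 recovery, activity divided by recovered CDK4, and the phosphorylated fraction, which is the most acidic two-dimensional gel form divided by all CDK4. Continuous roscovitine provides a control that should lower the cyclin-bound fraction.

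The supporting evidence is qualitative and comes from a single line. Confirm redistribution by looking for active cyclin D1-CDK4 in p21-depleted lysate.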